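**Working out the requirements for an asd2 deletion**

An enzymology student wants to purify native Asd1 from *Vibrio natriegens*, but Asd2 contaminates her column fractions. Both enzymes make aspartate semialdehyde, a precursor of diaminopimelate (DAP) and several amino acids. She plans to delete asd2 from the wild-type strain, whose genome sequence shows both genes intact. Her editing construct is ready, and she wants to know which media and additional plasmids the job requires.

The usual approach is to delete a biosynthetic gene directly, feed any missing product and complement later if needed. Its flaw is the assumption that feeding can replace synthesis. Whether that matters follows from how a mutant colony forms.

1. An edited cell must build its wall to divide, which requires DAP.
2. That DAP must come from synthesis or from the medium.
3. In *V. natriegens*, the medium appears inadequate, possibly through poor import, although uptake remains unmeasured.
4. Recovering a colony therefore depends on retaining an active Asd. An edit removing the last copy calls for a complementing gene beforehand.
5. Here, two active genes minus one leaves asd1, which supports growth alone. Synthesis continues, so the flaw never comes into play.

She should therefore delete asd2 directly on ordinary salt-supplemented medium, with no DAP or complementing plasmid. She should then confirm the deletion by PCR from outside the homology arms and sequencing, check that asd1 is unchanged, remove the editing construct and grow cells for purification.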